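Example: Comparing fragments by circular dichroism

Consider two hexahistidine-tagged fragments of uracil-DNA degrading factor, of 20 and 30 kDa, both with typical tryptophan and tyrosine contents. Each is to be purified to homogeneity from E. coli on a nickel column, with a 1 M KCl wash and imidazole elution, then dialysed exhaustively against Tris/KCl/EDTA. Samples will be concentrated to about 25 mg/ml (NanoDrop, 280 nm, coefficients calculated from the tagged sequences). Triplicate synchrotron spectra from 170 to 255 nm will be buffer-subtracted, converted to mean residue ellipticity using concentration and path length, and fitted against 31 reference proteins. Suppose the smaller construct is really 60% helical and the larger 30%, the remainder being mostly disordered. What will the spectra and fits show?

Mean residue ellipticity is inversely proportional to the concentration entered, so any error in the 280 nm measurement rescales the whole spectrum and carries into the fitted helix content. For proteins with ordinary tryptophan and tyrosine contents, however, calculated extinction coefficients are usually good to roughly 5–10%. The tags are included in the calculation, the high-salt wash strips bound nucleic acid, and dialysis removes imidazole. A 10% error would move 60% helix to roughly 54–66%, and 30% to 27–33%. Erasing the difference would take about a twofold relative error, and even that would leave the spectral shapes distinct.

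The 20 kDa fragment will therefore give a strongly helical spectrum, with a large positive band near 192 nm and minima of similar depth near 208 and 222 nm. Its ellipticity at 222 nm will be roughly −20,000 deg cm² dmol⁻¹.

The 30 kDa fragment will show about half that signal at 222 nm. Because disordered chain contributes a negative band near 200 nm, its positive peak will be much weaker, and its main minimum will shift to around 203–206 nm, leaving 222 nm as a shoulder.

The fits should return approximately 60% and 30% helix, within several percentage points, with little sheet and most of the remainder assigned to disorder and turns. The smaller fragment will clearly be about twice as helical per residue.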